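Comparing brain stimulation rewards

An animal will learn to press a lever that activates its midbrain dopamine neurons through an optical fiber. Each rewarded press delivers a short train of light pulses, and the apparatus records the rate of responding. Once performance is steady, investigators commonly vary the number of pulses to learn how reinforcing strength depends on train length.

Impose a pause of about 1 s after each train ends, during which presses earn nothing, and compare rates. Without it, unequal trains can all push mice to their motor limit. With it, weaker trains lose their hold while stronger ones maintain responding. Laboratories differ, so pilot several pauses: 3 s can suppress mice generally, whereas rats can work through 20 s. Moderate ratios also merit piloting. Although demanding ratios can collapse responding, 5–10 presses per reward can distinguish stimulation frequencies in rats. Whether that extends to train length needs checking.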